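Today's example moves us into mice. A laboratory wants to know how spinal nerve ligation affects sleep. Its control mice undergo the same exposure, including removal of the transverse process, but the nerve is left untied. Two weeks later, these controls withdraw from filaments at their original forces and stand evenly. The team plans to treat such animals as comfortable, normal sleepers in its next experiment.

Ask yourselves what a threshold tells you. It locates where responding begins, but says nothing about how strongly an animal reacts beyond that point. Rats can pass both of these checks two weeks after sham surgery and remain hyperalgesic. Findings differ among laboratories even for rats, so you must test whether it happens in your mice.

Include naive animals, and test both hind paws before surgery and at the endpoint. Choose ascending filaments suited to mice, extending well past threshold, and note passive lifting. Apply each five times, at least five seconds apart. Give 0 for nothing, 1 for contraction alone, 2 for withdrawal, 3 for moving away, and 4 for licking or biting.

Now plot mean score against force. Take the area above a score of 1.2, starting where the preoperative curve reaches 1.2 and ending at your strongest filament. Compare the change in that area between operated-side sham paws and naive paws. Unless the confidence interval excludes a meaningful excess, you have not demonstrated recovery.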